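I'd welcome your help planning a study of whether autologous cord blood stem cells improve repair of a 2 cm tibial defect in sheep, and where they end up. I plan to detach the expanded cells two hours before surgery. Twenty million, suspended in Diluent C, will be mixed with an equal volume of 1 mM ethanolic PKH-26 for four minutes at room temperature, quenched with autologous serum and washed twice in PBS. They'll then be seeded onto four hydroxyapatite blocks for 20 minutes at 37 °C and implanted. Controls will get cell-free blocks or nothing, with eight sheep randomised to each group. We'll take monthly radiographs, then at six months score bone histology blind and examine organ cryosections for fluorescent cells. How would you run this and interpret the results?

Let's start with what the stain needs. PKH-26 inserts into the membranes of living cells, and the usual method uses a few micromolar dye in Diluent C, with ethanol at about 1% or less. The 1 mM ethanolic solution is the stock. Mixing it one to one with our cells gives 500 µM dye in 50% ethanol.

At ordinary loading, we would expect little effect on survival or proliferation. Here we have roughly a hundred times that dye concentration, and enough ethanol to disrupt membranes and denature proteins well within four minutes. Serum and washing cannot reverse that. We would be implanting almost entirely dead, brightly stained cells and dye aggregates.

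Next, tracking relies on dye staying with the original cells. Macrophages will take up labelled debris, and it may reach lymph nodes, liver or spleen. Even with healthy cells, six months allows dye transfer and dilution by division, while tissue autofluorescence adds false signals. A fluorescent spot therefore does not establish a surviving donor cell.

As written, we should expect the seeded blocks to heal much like the cell-free blocks, and any organ fluorescence to reflect debris or background. That would tell us nothing about the benefit or migration of living stem cells.

We should first dilute the stock in Diluent C to about 4–10 µM, then mix that equally with the cells, giving 2–5 µM dye and at most 0.5% ethanol. Before any surgery, we check viability, proliferation and osteogenic capacity against unlabelled cells, and count how many stay on the blocks after 20 minutes. Seeded versus cell-free blocks then tests the cells' contribution, while empty defects show spontaneous healing. For six-month location, we need a heritable marker confirmed by PCR or immunostaining, with control sheep organs setting the background.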